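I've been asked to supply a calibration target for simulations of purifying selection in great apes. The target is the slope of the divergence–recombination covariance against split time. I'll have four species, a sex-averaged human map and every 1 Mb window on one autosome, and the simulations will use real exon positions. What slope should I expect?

Using every window means asking one statistic to describe quite different territories. When subsets respond differently, their combined value can hide the very response I want. Kidney cells without Rac1 are like that: their excess RhoA activity just before division disappears in an extract of cells at all stages.

My subset of interest is the interior. The ends recombine heavily and diverge roughly 5% faster, probably partly through GC-biased gene conversion, so they could do worse than dilute it. I expect a positive overall slope, and fitting selection to that could mean fitting the wrong sign.

In the middle half alone, the covariance can be negative and sink further with split time, as purifying selection would predict. Not every lab's results agree, so I need to look on this chromosome. I'll plot divergence by position, then calculate slopes with and without the outer quarters, varying the cut around any upturn. I'll resample identical blocks across pairs for uncertainty, and hand over both slopes, labelled by region.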